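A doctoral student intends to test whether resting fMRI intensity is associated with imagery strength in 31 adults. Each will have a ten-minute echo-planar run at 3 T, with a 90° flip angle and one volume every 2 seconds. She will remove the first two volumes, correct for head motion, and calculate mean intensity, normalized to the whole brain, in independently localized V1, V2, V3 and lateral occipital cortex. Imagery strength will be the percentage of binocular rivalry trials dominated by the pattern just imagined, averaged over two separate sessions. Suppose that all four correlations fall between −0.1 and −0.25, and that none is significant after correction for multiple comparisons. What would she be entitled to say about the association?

Two discarded volumes might seem too few for magnetization to settle. However, longer run-ins matter mainly with small flip angles and short repetition times. A 90° pulse leaves essentially no longitudinal magnetization, so each subsequent volume starts from the same two seconds of recovery, and steady state is reached almost immediately. Even a 5% residual in one of roughly 300 volumes would shift the mean by less than 0.02%, far too little to matter.

Echo-planar imaging is ordinarily used to follow changes within a person, where static influences on brightness cancel. Between people, coil sensitivity and tissue composition remain, and whole-brain normalization removes only overall scaling. These influences could dilute a relationship with neural activity, so the conclusion should concern normalized intensity, which is what she set out to test.

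Precision sets the main limit. With 31 participants, a correlation of −0.1 has a 95% confidence interval of roughly −0.44 to +0.26, and one of −0.25 has an interval of roughly −0.56 to +0.11. Neither is significant even before correction. The shared negative sign adds little, because the four regions are likely to be correlated and are all compared with the same imagery scores.

She could say that she found no significant association between normalized resting intensity and imagery strength in these regions, reporting the weakly negative estimates with their intervals. The data would argue against a substantial positive association, but remain compatible with either none or a moderate negative one. She could not claim to have shown that no association exists.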